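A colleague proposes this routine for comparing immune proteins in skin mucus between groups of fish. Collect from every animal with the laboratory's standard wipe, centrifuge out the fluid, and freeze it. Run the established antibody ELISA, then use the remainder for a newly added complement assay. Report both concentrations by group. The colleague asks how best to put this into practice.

First compare the wipe with a no-absorbent control, separately for each target. A good record with the antibody assay does not qualify it for complement, and using it throughout can leave every complement value too low.

Atlantic salmon skin mucus shows why. Medical wipes depress C5 with no detectable effect on specific IgM, gauze depresses IgM with no clear effect on C5, and cotton depresses both. Other species, brands and assays need their own check.

Add these steps to the plan:

1. Scrape several samples spanning low and high levels.
2. Split each equally among filter tubes holding the candidate materials and one empty filter tube, and spin them alike.
3. Measure matched aliquots on one plate against a dilution curve.
4. Compute 100 × absorbent concentration / control concentration for each protein.

For salmon, try wipes for IgM and gauze for C5, comparing the two on opposite sides of the same fish before trusting gauze. Keep the standard wipe alone only if both recoveries are high and consistent. Otherwise, use separate materials at fixed body sites and store the filtrates separately.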